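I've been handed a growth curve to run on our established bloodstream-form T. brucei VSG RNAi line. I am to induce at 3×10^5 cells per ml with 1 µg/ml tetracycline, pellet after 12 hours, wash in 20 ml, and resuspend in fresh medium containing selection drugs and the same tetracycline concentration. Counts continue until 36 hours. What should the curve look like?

A strong stimulus and then a wash: that sequence can cause trouble, because traces of the stimulus may keep working after they are supposed to be gone. If I were testing recovery, carryover might lengthen the knockdown and make the arrest look permanent. I would then want the smallest fully arresting dose of doxycycline, titrated around 300 pg/ml.

That concern requires a period when the cells are meant to be free of inducer, and my schedule has none. The fresh medium restores the full concentration, so anything carried in the pellet merely joins it. This is an ordinary continuous knockdown, which needs no minimum dose.

I'll use 1 µg/ml tetracycline throughout, as written. I expect the induced culture to stop growing and stay stopped, while an uninduced control would keep multiplying until it reaches saturation.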